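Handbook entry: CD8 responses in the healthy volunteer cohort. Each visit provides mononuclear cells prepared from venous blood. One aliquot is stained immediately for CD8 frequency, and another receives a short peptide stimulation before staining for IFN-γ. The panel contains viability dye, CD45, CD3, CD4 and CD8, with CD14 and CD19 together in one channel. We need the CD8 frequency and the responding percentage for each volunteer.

Excluding CD14 can bias results in liver, liver tumours and ascites, where CD8 T cells may acquire it from myeloid cells. These samples are blood, which usually contains very few such cells, so use the shared dump channel as written.

1. Block Fc receptors before staining, to reduce nonspecific antibody binding.
2. Gate lymphocytes, strict singlets and live CD45-positive cells, to remove debris, aggregates and dead cells.
3. Keep events negative for CD14 and CD19, because this clears monocytes and B cells at little cost to the CD8 count.
4. Select CD3-positive, CD8-positive, CD4-negative cells and express them as a percentage of T cells, so that visits share a denominator.
5. Report stimulated, unstimulated and background-subtracted IFN-γ values, so that readers can judge the peptide response.

Revisit the panel if the project adds liver tissue, where a dump can discard strong cytokine producers. Laboratories find differing numbers of them, so stain CD14 separately and measure the fraction in that tissue. The present cohort needs no change.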